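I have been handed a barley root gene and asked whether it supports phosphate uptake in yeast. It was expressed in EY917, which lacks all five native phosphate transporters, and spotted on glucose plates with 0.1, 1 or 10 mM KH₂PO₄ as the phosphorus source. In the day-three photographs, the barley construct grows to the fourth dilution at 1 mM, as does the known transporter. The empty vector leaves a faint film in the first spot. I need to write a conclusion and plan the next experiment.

My first question is whether these plates gave the candidate a fair chance. When inorganic phosphate is the only phosphorus source, the introduced protein has to supply everything the cell needs. A weak transporter may fall short and look just like the empty vector. Faced with blank spots, I would pour matched plates with and without 1 mM glycerol-3-phosphate, which sustains basal growth so that a small contribution can show.

But the barley construct grows to the fourth dilution, alongside the positive control. It already meets the cells' demand, and rescue on phosphate alone is the strongest result these plates can give. I have no reason to add a supplement. The empty vector's failure on the same plate also tells me that stored phosphorus and background uptake do not explain the growth.

I will report clear complementation and repeat it with three independent transformants on the same medium. Because growth is indirect evidence, radiolabeled phosphate uptake comes next. What the gene does in barley roots will need experiments in the plant.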